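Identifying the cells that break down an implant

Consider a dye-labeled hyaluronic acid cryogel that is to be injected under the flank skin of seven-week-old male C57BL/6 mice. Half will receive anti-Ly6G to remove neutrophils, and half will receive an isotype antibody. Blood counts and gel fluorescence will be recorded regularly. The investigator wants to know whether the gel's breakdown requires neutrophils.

Expect nearly normal degradation, even when neutrophils have almost vanished from the blood. This cannot show that they are unnecessary, because the implant still holds around a sixth of its usual number at day 10. The same gel barely degrades when the phagocyte oxidative burst is disabled. The surviving neutrophils may supply enough oxidant, or macrophages, which carry the same oxidase, may do the work.

Combine depletion with the following steps, whose relative merits have not been tested directly.

1. Count neutrophils in and around implants from both antibody groups, on day 1 and near the control half-life. Include intracellular Ly6G staining, since the treatment hides surface Ly6G. These counts tell you only whether the depletion can be interpreted. If neutrophils appear in controls alone, verify their absence throughout degradation with an independent marker.

2. Test loss of function. Place 30 μl fluorescent gels in gp91phox-deficient males aged 6–8 weeks and in controls matched for sex, age and background. Image for two months, dividing each signal by its day 3 value. A stall demonstrates dependence on the oxidase, but the defect affects macrophages as well as neutrophils.

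3. Test ablation and recovery. Give 1000 cGy of irradiation, then transplant syngeneic, lineage-depleted marrow. Sample implants on days 5, 16, 21 and 26, and those of nonirradiated controls on days 5 and 16. Breakdown starts at about three weeks, as neutrophils arrive. Because irradiation also removes many implant macrophages, this timing does not identify the cell.

4. To choose between lineages, delete gp91phox separately in neutrophils and in monocytes and macrophages. Slowing implicates the targeted lineage. An unchanged rate clears neither, since either might suffice. Intraperitoneal clodronate is no substitute, as it barely affects implant macrophages.

Call neutrophils dispensable for this gel only if it degrades normally in their verified absence. Whenever some remain, report their role as unresolved and proceed to the functional tests.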